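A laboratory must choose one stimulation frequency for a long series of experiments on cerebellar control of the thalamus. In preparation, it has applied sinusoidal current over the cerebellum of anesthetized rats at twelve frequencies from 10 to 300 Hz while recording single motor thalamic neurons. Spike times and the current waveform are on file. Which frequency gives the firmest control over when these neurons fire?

The right score follows from how the spikes arise. The cerebellar cortex is folded, so differently oriented Purkinje cells are probably excited on opposite half-cycles. Where their influence converges, a neuron can fire at two phases 180° apart.

Suppose a fraction p of its spikes falls near phase μ and the rest near μ + π, each with Gaussian jitter of σ radians. Because exp(iπ) = −1, the groups subtract in the ordinary phase-locking value. For many spike phases θ,

PLV1 = |mean(exp(iθ))| ≈ |2p − 1| exp(−σ²/2).

A 2:1 split leaves a third of the score, and an even split leaves nothing, however precise the timing. Such splitting tends to be commonest at the most effective frequencies, so ranking by PLV1 can reject the best choice.

Now double each phase. The peaks move to 2μ and 2μ + 2π, which are the same angle, and p drops out:

PLV2 = |mean(exp(2iθ))| ≈ exp(−2σ²).

The jitter also doubles, so PLV1 remains better for a single peak. We therefore need both.

For N independent, unlocked spikes, either score exceeds r with probability about exp(−Nr²). Setting 2exp(−Nr²) = 0.01 puts the chance level of their maximum at 2.3/√N. This gives the procedure.

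1. Subtract a moving cycle-averaged artifact template and compare spike waveforms across phases, since harmonics or lost spikes can imitate two peaks.
2. Plot the phase histogram and calculate both scores for every neuron at every frequency.
3. Count a response when the larger exceeds a conservative 4.2/√N. Allow for testing twelve frequencies, and check chance using false cycle lengths unrelated to the stimulus or its harmonics.
4. Label a response bimodal when PLV2 exceeds PLV1.
5. Choose the frequency from the responder counts, the bimodal fraction and both tuning curves, remembering that equal scores require peaks half as wide on PLV2. Confirm that the choice survives other cutoffs.

Repeat the measurement if the later experiments use awake animals, whose tuning may differ.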